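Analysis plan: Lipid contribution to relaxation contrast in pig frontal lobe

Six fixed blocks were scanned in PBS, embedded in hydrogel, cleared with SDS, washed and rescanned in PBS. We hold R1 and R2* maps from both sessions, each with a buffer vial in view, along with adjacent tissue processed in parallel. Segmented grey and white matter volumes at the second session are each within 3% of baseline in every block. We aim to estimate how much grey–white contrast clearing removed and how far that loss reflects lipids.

We will compare the two PBS sessions directly. Such a comparison overstates the role of lipids when cleared tissue remains swollen, sometimes at about three times its starting volume, because added water dilutes the remaining sources of relaxation. Swollen blocks need another scan after shrinking in 47.5% 2,2′-thiodiethanol (TDE). Both tissue classes in our blocks were at baseline volume when rescanned, so the existing data are already matched for size and buffer. TDE would introduce solvent effects with no dilution to undo.

1. We will draw corresponding grey and white matter regions in both sessions, excluding voxels at cut surfaces, bubbles and the tissue boundary.

2. We will compare the buffer vials between sessions and inspect the echo decay curves, so that a change in scan conditions or a poor fit is not mistaken for a change in tissue.

3. For each block and session, we will calculate C = R(white) − R(grey), treating R1 and R2* separately.

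4. We will calculate the fraction lost as 1 − C(cleared)/C(baseline), without a volume correction. We will present each block's value, followed by the mean and spread.

5. We will stain the adjacent tissue for residual lipid. White matter clears slowest, and lipid left there could sustain contrast that would otherwise be credited to other components.

6. We will compare iron in cleared and uncleared adjacent tissue. Clearing can remove iron as well as lipid, which matters especially for R2*.

The report will describe the outcome as the fraction of contrast removed by clearing, and will use the stains to judge how much can reasonably be assigned to lipids. It will not claim a pure lipid fraction. Tissue volumes will appear beside the rates so that readers can see why the direct comparison is appropriate.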